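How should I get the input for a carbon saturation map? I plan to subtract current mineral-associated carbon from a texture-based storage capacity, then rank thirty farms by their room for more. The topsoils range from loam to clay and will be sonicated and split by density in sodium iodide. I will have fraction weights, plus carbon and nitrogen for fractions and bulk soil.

A map built from rinsed heavy fractions would overstate spare capacity and could misrank farms. Three washes remove roughly a tenth of total soil organic carbon, varying between soils from nearly none to a fifth.

Assay your iodide powder for carbon and nitrogen, and confirm the analyser accepts salt. Dry, weigh and homogenise each heavy fraction unwashed. Multiply its carbon concentration by its mass, salt included, and divide by starting dry soil mass. Check nitrogen recovery separately, since it falls short even with nitrogen-free iodide. Subtract the unwashed carbon values from capacity.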